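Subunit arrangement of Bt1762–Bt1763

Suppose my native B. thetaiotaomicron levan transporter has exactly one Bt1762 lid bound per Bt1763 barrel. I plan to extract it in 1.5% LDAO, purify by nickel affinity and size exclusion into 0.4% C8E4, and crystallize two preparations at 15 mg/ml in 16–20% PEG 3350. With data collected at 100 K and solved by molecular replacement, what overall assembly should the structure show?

Let's start with what diffraction responds to, which is ordered electron density averaged over the crystal. We will see a lid if it sits in the same place on most barrels, and we have to infer the biological assembly from the contacts, including those generated by symmetry.

Could we lose or hide the lid? LDAO can separate weakly associated partners, but a SusD-type lid such as Bt1762 caps its SusC-type barrel through an extensive interface outside the detergent belt. We would need substantial dissociation or disorder to erase it, and that is unlikely for a complex that stays together through nickel affinity and size exclusion. If it were absent, we would see bare extracellular loops and no convincing lid density. Model bias would not sustain a whole missing protein through refinement and omit maps.

Next, one lid per barrel fixes the ratio but leaves open how many units associate. At 15 mg/ml in PEG, could packing alone push two together? If so, we would expect a modest contact, possibly with the barrels tilted or inverted, and a size-exclusion peak consistent with a single unit plus detergent. A real dimer should have parallel barrels, aligned hydrophobic belts, both lids on the same side and a broad interface. SusCD transporters characteristically form such dimers outside crystals too, so packing is an unlikely explanation for that arrangement. Two preparations in the same crystal form would not test this independently, but SEC-MALS with detergent correction would.

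We should therefore expect one Bt1762 capping the extracellular face of each 22-stranded Bt1763 barrel, most likely with two of these units side by side as a 2:2 complex of roughly 350 kDa. If the asymmetric unit holds only one pair, we should look for its partner across a crystallographic twofold axis. Either way, the one-to-one ratio should be preserved.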